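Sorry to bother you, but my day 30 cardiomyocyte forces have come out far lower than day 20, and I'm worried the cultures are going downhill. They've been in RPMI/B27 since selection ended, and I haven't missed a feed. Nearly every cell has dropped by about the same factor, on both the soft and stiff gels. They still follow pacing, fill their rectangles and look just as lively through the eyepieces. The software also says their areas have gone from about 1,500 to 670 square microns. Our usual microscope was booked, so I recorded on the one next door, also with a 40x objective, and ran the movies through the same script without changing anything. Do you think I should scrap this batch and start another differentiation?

Keep the batch. This looks very much like a pixel calibration mismatch, and your cells sound healthy. If they still fill the same rectangles, they can't have lost more than half their area, so the script is almost certainly applying your usual microscope's pixel size to images with a different scale.

The numbers fit neatly. Your areas fell by a factor of 2.24, which is 1.5 in length. Two 40x microscopes can easily differ that much through a 1.5x magnification changer, a camera adapter or different camera pixels. The script then underestimates both bead displacements and cell dimensions. In a standard traction calculation, those errors largely cancel for stress, but total force falls with area, so I'd expect your forces to be about 45% of their true values on both gel stiffnesses.

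To confirm it, image a stage micrometer next door with the same objective, binning and magnifier setting you used. You can also check right now by measuring a rectangle's length in pixels in both sets of movies. It should be about 1.5 times longer on day 20. Enter the measured pixel size, which should be about 1.5 times your usual value, and rerun the day 30 analysis. Rerunning is better than multiplying the results, because settings defined in pixels, such as the tracking window, may need adjusting to cover the same physical distance. Check the frame rate too, since it affects velocities and can affect whether you catch peak contraction.

The areas should return to about 1,500 square microns, and you shouldn't need to record again. If the areas recover but forces remain low, record a few of the same cells on both microscopes, with matched pacing and medium temperature, to separate a setup difference from a real change.

Meanwhile, carry on feeding as usual. It's worth making the script ask for pixel size and frame interval on every run, so changing microscopes won't catch anyone else out.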